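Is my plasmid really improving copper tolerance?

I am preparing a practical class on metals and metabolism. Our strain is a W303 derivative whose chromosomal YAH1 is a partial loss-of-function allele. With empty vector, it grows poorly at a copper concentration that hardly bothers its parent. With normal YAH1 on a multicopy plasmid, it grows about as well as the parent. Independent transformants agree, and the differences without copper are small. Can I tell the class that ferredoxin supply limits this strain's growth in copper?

Best answer: Yes, you can. W303 causes trouble when you add ferredoxin on top of a fully working supply. It has functional Hap1, and the extra protein can appear useless, perhaps because there is already a surplus. People in that position need either a slightly compromised host, such as Hap1-defective BY4741, or a weakened allele of the candidate. Your chromosomal copy is already weakened, so no surplus is hiding the response. Keep the strain and take the comparison at face value.

For the class, run the parent with empty vector, the mutant with empty vector, and the mutant with YAH1. Start each from exponential cells at OD600 0.1 in minimal glucose medium at 30°C, both untreated and at your present dose. Have the students work out ln(2)/doubling time and divide each treated rate by its untreated counterpart, using three or more independent repeats.

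Your wording is also appropriately limited. Saying that copper physically attacks ferredoxin would take a further measurement, such as loss of labeled iron from the protein.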